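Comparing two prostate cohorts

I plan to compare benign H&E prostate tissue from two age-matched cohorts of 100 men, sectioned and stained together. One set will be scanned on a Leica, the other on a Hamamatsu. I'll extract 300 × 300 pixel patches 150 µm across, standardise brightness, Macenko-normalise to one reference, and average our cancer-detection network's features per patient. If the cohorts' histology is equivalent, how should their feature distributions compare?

Sectioning and staining together removes much of the technical variation, but cohort and scanner coincide completely in your design, so what matters is how much of the instrument survives your preprocessing.

Macenko normalisation adjusts a handful of numbers, essentially two stain vectors and their intensity scales. It does not equalise optical sharpness, in-camera sharpening, sensor noise or compression. Your patches are 0.5 µm per pixel, and the two scanners will probably need different resampling to get there. These differences act over roughly one to eight pixels, or 0.5 to 4 µm, which is also the scale of the nucleoli, chromatin and nuclear edges that a cancer network responds to. Its features can carry that signature even when its tumour calls remain accurate.

Averaging then works against you. With roughly a thousand patches per man, patch-to-patch noise falls by up to about thirtyfold, whereas a shared scanner offset does not fall at all. Real variation between men remains, but with 100 per cohort, the standard error of the difference is about 0.14 between-patient standard deviations. An offset of only about 0.3 standard deviations would therefore reach nominal significance in a single feature, and smaller consistent offsets across hundreds of features can together separate the groups. Unless the network was trained specifically to ignore scanners, shifts that large are likely, especially when all the tissue is benign and there is no tumour contrast to dominate the features.

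I would expect the distributions to differ even with equivalent histology, quite possibly forming two clusters by scanner. You could not read that as biology, and statistical batch correction would remove any real cohort difference along with it. Scan both cohorts on one instrument, or randomise half of each to each scanner. If scanning is already committed, run roughly 20 to 30 slides on both machines and compare the paired feature shift with the cohort difference.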